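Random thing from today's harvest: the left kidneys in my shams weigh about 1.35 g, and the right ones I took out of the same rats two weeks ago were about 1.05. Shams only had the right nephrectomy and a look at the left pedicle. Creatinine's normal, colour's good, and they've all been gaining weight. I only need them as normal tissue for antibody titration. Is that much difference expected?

Yes, that's expected. The remaining kidney undergoes compensatory hypertrophy after a uninephrectomy, and your gain of about 29% is typical for two weeks, with ordinary body growth contributing a little. Normal creatinine, good colour and weight gain all fit healthy animals.

They're fine for antibody titration, so go ahead and fix and process them just as you will the experimental kidneys. The one exception is a target related to growth or proliferation, such as Ki-67 or phospho-S6, which may differ from untouched kidney. In that case, use the right kidneys as your baseline if you kept them. Include an injured section too if your target rises with damage, so the dilution suits both ends of the range.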